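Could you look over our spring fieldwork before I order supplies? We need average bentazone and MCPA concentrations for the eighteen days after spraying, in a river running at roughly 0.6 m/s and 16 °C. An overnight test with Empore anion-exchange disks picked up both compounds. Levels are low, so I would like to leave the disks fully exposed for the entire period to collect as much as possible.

Exposed disks can start losing their structure after about seven days in such currents, so yours could return barely processable. That limit is tentative, and spares left on site will help you check it. Keep bare disks for screens lasting one to four days.

For your averages, add 0.2 µm polyethersulfone membranes and calibrate the complete sampler. Fit M(t) = M∞(1 − exp(−kt)) and replace field samplers by the shortest half-time, ln(2)/k, which may be just six days even with membranes. Then divide each collected mass by the calibrated sampling rate times the days deployed.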